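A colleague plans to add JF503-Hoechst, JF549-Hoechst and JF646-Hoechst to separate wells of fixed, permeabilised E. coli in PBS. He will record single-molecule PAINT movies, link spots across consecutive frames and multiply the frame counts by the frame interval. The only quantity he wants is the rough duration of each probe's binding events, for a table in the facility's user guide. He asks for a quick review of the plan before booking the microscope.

The plan is sound. PBS becomes a disadvantage when these probes are used to make sharp images or precise position measurements. In fixed E. coli they are brighter in Tris with cysteamine (MEA), which reduces localisation uncertainty by up to about a third. For that work, the default would be fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl at pH 8.0, unless photoactivatable proteins were also being imaged.

Here, however, he wants only approximate event durations, and those are similar in the two buffers. PBS gives spots that are bright enough to detect and follow from frame to frame. Locating them more precisely would not materially change the numbers in his table, so neither a buffer change nor a side-by-side comparison is needed.

He should keep the probe dilute enough that spots do not overlap, and bear in mind that events of roughly 20–50 ms span only a few frames at most at the usual exposures. That is adequate for a rough figure. He should go ahead in PBS as planned.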